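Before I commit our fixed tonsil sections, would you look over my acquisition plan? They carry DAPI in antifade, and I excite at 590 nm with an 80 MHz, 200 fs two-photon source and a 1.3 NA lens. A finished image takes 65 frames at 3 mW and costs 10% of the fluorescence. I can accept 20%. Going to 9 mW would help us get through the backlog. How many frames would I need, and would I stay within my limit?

You will probably need 10–13 frames and stay within your limit. Do not budget with the cubic rule, which predicts 27 times faster fading and triple the dose. For DAPI prepared and excited like yours, expect a bleaching exponent b above 1 but no higher than 2, so fading speeds up only 3–9 times.

With a signal exponent s near 1.7, frame number falls by 3^s, or about 6.5. The dose at equal counts changes by 3^(b−s), or about 0.5–1.4. Taking the upper value and exponential decay, you lose 1 − 0.9^1.4, or about 14%. Some saturation is likely above roughly 7 mW. If signal rises only fivefold, you need 13 frames and could lose 17%.

The evidence behind these exponents is slim, so test a spare section in the same mountant:

1. Measure signal per frame, S, and initial fading rate, k, on fresh fields at 3, 6 and 9 mW, correcting for laser drift.
2. Compare k/S, the bleaching cost per photon, and take the fastest setting whose cost is no more than double today's.
3. Inspect finished images at matched counts for fading and structural damage.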